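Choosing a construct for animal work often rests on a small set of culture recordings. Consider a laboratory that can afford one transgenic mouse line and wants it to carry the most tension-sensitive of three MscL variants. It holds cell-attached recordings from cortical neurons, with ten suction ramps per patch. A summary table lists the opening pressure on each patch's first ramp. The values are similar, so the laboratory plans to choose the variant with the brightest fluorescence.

Rescore the recordings before choosing. Early ramps often evoke small, partial bursts whose thresholds hide variant differences, probably because the cytoskeleton resists stretch. A sensitive variant can appear to need nearly twice its actual opening suction. Blind to construct and pressure, identify the full responses that emerge with repetition, which are larger, quieter and close sharply to baseline. Average their onset pressures per cell and rank on those alone, reporting partial responses and unconverted patches separately. Because supporting evidence is limited, confirm the choice in excised patches. Undisturbed tissue may respond differently.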